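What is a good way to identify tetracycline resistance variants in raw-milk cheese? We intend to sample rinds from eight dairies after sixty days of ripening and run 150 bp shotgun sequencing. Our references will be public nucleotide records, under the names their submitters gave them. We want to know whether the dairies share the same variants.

Accepted answer: Nothing in that reference set guarantees one name per sequence. Whenever a collection includes both a complete record and a differently named portion of it, reads from the overlap have two perfect homes. Picking one can make a single gene look like a mixture. A known example is CARD v3.1.4, in which OXA-33 and OXA-140 are portions of OXA-4.

Whether your tetracycline records behave this way needs checking. If they do, you could credit the rinds with variants they lack, or decide that two dairies share a variant when their genes merely share the stretch in a partial record.

Start by aligning the records within each family, looking for any that are identical to part of a longer one. Assign those to the full-length allele, keeping every candidate when more than one fits. Let that alignment choose the candidates, even if another variant is the one usually reported in cheese. Search with ties retained, then assemble each rind sample and compare complete genes, checking runner-up hits and mapping reads back for hidden minority variants. Call a variant shared only when the complete gene supports it in both dairies.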